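To turn stem cells into germ-cell precursors, biologists give the growth factor BMP4 in two stages. Some rhinoceros cells do best with no second dose, possibly because the first has supplied enough. Cultures given nothing in the second stage therefore make a poor negative control.

To find compounds that trigger interferon signalling, biologists compare treated and untreated cells. In glioblastoma cells, however, a platelet extract used to enrich the medium can switch that pathway on, probably shrinking the apparent responses. In both cases, cells labelled untreated have had a head start.

**Exercise**

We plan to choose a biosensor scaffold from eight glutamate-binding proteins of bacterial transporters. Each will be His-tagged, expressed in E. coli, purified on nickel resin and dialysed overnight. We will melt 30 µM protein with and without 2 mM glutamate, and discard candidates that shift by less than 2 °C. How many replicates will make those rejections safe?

**Solution**

Each rejection rests on adding something that the sample has already met. When an earlier exposure persists, control and treatment resemble each other, and every replicate repeats the underestimate.

Expression corresponds to the first BMP4 stage, and the glutamate-rich cytoplasm to the enriched medium. Protein in the control wells may still hold ligand, so we could confidently discard the tightest binders. Unlike a medium, this source can't simply be swapped, because it travels inside the protein.

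No number of replicates is enough yet. A conventionally purified solute binding protein can show no shift with its true ligand, even at millimolar concentration, and then shift by about 10 °C after exhaustive dialysis, probably because host ligand has left. Equilibrium theory predicts a shift even for occupied protein, but can't be relied on here. Dialyse all eight against four successive changes of buffer with strong agitation, and then run triplicates. Before rejecting any that stay flat, unfold them in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative melt and retest.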